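It is easy to conclude that lipids supply nearly all MRI contrast between grey and white matter, because detergent treatment almost erases it. That probably overstates their share, since the treated brain also swells and can lose iron. Whenever a manipulation changes several things, its advertised target tends to collect all the credit.

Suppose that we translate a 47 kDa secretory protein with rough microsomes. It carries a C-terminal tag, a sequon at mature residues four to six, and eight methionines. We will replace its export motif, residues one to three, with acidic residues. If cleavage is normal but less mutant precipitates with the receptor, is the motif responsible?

The substitution, like the detergent, may remove more than intended. Acidic residues between the cleavage site and an intact sequon can prevent glycosylation, which wild type undergoes despite its working motif. The motif could therefore be blamed for two defects. Experience varies between labs, so check first.

1. Change the acceptor asparagine to glutamine in wild type and mutant.
2. Run all four, with and without proteinase K, until the 26 kDa marker exits. Read the protected bands.
3. Digest with Endo H. An unglycosylated mutant should stay level with both standards, while wild type drops 2–3 kDa to join them.
4. If the glycan is missing, credit the motif only if the glycan-free standard binds and the double mutant binds less.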